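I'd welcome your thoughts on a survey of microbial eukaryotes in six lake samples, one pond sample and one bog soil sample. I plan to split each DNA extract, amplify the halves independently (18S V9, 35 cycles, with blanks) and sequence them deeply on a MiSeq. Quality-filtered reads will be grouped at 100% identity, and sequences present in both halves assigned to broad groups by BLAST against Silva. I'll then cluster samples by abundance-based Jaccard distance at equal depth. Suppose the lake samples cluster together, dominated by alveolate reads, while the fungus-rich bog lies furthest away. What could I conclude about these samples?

I first wonder whether requiring a sequence in both halves could create this pattern. The rule removes mostly errors and rare real sequences, and it might take more from a diverse bog soil than from lake water. But with deep sequencing, a sequence averaging even ten reads per half will almost always appear in both. To change the dominant groups or an abundance-based distance substantially, the discarded sequences would have to carry a large share of the reads, whereas they are likely to be many in number and small in total. Errors that survive mostly resemble their abundant parents and fall into the same broad groups. I would check the fraction of reads lost per sample and recluster without the filter, but I expect the same arrangement.

I also have to consider what a read represents. Ribosomal gene copy number varies by orders of magnitude, and ciliates and dinoflagellates often carry very many copies. Together with extraction and primer preferences, that could make alveolates dominate the reads without dominating cell numbers. It limits how I describe the composition, but it is unlikely to manufacture the contrast between lake plankton and a fungus-rich soil. The short V9 region is generally adequate for assignments this broad.

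I would conclude that the six lake samples have more similar eukaryotic communities to one another than to the bog sample, that alveolates dominate their recovered 18S sequences, and that the bog is the most distinct of the eight, with a large fungal contribution. This is a credible biological difference, consistent with the contrast between open water and soil. I would state the proportions as shares of reads, and, with only one pond and one bog sample, keep the claim to these samples without generalising to those habitats or naming an environmental cause.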